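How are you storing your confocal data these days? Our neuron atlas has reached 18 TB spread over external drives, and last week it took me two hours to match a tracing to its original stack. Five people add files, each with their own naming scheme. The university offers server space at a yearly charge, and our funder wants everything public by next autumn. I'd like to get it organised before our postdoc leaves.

I'd pay for the university server and make it the single master copy, after checking that the price includes backups. Ask for about 30 TB to allow for growth. A lab NAS can be cheaper over several years, but only makes sense if someone will maintain it and keep an off-site copy.

Copy everything across with checksums, using rclone or similar, make the raw files read-only, and keep the drives as a spare. Give each stack a permanent ID and record it in one shared table with its original path, specimen, genotype, date, voxel size, operator and tracing files. Leave old filenames alone, since renaming can break links. For new data, use one folder per ID and start every derived filename with that ID.

Have your postdoc match tracings to stacks first, beginning with those behind papers, because that's the knowledge you're about to lose. Bio-Formats can extract most of the acquisition metadata automatically. Before they leave, ask someone else to find ten stacks using only the table.

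For release, contact the BioImage Archive now about a deposit this size, and base your columns on its REMBI metadata guidelines. The Brain Image Library is another option for brain data, and NeuroMorpho.Org takes the tracings. Keep the native files, export tracings as SWC, and try a small deposit by spring, since the full upload could take weeks.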